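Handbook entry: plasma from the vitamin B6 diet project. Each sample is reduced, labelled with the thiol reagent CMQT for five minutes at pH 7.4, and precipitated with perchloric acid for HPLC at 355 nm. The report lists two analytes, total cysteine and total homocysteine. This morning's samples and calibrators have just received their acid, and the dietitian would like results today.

1. Check the analyte list, because it sets the schedule. HPPTCA, the adduct of cysteine and pyridoxal phosphate, needs about five hours at room temperature after acidification to react with leftover CMQT. This report does not include it.
2. Centrifuge now at 12,000 × g for ten minutes at 4 °C to remove protein. Both requested thiols were labelled within minutes, before the acid went in.
3. Inject the calibrators and supernatants as usual, and report today. Waiting would add nothing useful to either measurement.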